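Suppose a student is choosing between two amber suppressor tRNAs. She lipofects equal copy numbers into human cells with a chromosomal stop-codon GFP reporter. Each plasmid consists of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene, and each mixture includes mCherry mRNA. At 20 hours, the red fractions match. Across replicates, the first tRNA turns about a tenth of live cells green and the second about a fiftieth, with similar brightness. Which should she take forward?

You may remember a circumstance in which scarce but bright positives, together with a healthy marker, would mislead us. When a tRNA gene shares its plasmid with a strong Pol II cassette, such as a CMV-driven marker, Pol III output can suffer. The responding fraction can drop severalfold, to below 2% at 20 hours, in tandem or convergent arrangements, while everything else looks fine.

Now look at what she put into the cells. Her marker arrives as mRNA, which needs no transcription. The resistance gene is bacterial, and the reporter sits in a chromosome. Neither plasmid carries a Pol II cassette, so that explanation does not apply, and she has nothing to rebuild.

She should analyze the experiment in the ordinary way. She gates on live single cells, sets the green threshold using cells given no suppressor, and compares the positive percentages across replicates, reporting brightness separately. With comparable delivery and equal copy numbers, the first construct gives detectable readthrough in about five times as many cells. She should take that one forward.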